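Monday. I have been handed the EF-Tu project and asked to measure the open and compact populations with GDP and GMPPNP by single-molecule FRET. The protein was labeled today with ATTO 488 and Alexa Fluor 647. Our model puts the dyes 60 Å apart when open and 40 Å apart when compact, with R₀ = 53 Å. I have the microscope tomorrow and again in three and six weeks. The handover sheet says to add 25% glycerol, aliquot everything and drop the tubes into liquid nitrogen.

I should keep tomorrow's portion out of the nitrogen. EF-Tu with these dyes sometimes comes back from freezing with an extra population at E = 0.9–1, and glycerol does not reliably prevent it.

Would I recognize it? Using E = 1/[1 + (R/R₀)⁶], I expect 0.32 for open and 0.84 for compact, so it could blend into the very peak I am counting. With a spurious fraction f, a true fraction p becomes f + (1 − f)p. If f were 0.2, I would report 25% compact as 40%.

So the working portion stays dark on ice, and only the surplus gets frozen. I will label small new batches just before the later sessions, preferably from recent purifications.

Tomorrow I need replicate references with both nucleotides. For these and all later samples, I will incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, then dilute to 50–100 pM in buffer with 1 mM nucleotide and 0.1 mg/mL BSA. Skipping the wait would make the GDP sample look too compact, possibly through contaminating GTP.

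Every session will start with GDP, because stray high FRET shows best against a mostly open population. I will select doubly labeled molecules and compare the share above 0.9 with tomorrow's reference. An increase beyond the spread of fresh replicates means labeling again. I cannot just cut off that end of the histogram, since true compact molecules land there too. Any backup I thaw needs its own test, however good the previous tube was.

I also need GMPPNP to keep shifting the population toward compact, and I want at least three measurements from two purifications.

The cause and frequency of the freezing effect are not established, and I do not know how long the protein lasts on ice. My controls will have to decide when a batch is finished.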